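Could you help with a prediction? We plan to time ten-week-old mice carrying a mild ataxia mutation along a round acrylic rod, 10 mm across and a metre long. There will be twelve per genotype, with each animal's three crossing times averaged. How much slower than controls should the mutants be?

Your measurement captures how soon the task ends, however it gets done, and a backup method can keep that figure normal. Cells lacking a sorting factor can still empty proteins from the Golgi on time, because the cargo escapes through tubules instead.

Your mutants' backup is crawling, so they may be barely slower, if at all, and you could miss a real deficit. The evidence across labs is mixed, so I can't give you a number.

Film them, and have someone blind to genotype call each trial a walk, crawl or fail before you interpret times or slips. Use 12, 10, 8 and 6 mm rods, as the gap may open only at middle sizes or the thinnest. Compare walking success, times and slips on each, and check whether crawling actually costs your mice any time.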